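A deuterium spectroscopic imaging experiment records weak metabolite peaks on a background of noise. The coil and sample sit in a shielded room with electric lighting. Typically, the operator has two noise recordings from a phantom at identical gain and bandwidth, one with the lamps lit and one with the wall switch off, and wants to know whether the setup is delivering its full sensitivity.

Use a recording with the lighting breaker off as your reference, once facilities approve switching it. Independent noise variances add. Let B be the baseline variance, D the contribution from drivers that remain energised, and L the extra from lit lamps. Lights on gives B + D + L, and wall switch off gives B + D. Subtraction cancels D, however large it is. Cutting power at the breaker, possibly in the technical room, reveals B. The switched-off room therefore retains √(B/(B + D)) of the SNR. D may be zero locally, but scan with the breaker off unless repeated measurements show that.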